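Mast cells in ageing marrow cultures pick up antibodies indiscriminately, probably through their granules. Beside a control tube lacking those antibodies, they seem to carry markers of other blood lineages. Only a matched, irrelevant antibody exposes the mistake. In general, omitting a reagent cannot show what any similar reagent would have done.

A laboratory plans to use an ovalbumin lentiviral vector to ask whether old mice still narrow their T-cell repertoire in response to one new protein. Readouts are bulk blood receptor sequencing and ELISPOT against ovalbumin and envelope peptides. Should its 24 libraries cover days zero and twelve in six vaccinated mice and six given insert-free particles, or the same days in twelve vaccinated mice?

The second design, like the antibody-free tube, compares a whole reagent with nothing, so generic effects pass for specific ones. Here these are probably responses to other proteins in the preparation, and mice that barely recognise ovalbumin could appear to respond well.

The first design is better. On limited evidence, empty vector can lower diversity roughly tenfold, about as far as vaccine, even when ELISPOT strongly favours the antigen. Match the groups for production, dose, route and schedule, equalise sequencing depth, and compare each animal's log ratio of final to initial diversity. Only the excess supports an ovalbumin effect. If the drops are similar, compare V and J segment usage and the summed frequency of clones above 1%, which may still distinguish the groups.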